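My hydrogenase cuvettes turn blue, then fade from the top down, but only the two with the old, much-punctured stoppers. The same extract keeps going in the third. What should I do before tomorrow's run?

Replace those two stoppers, because oxygen is almost certainly leaking in and reoxidising the viologen from the surface down. The third cuvette suggests your extract is fine.

Fit new butyl rubber stoppers to all three, checking the rims for chips. If you have an anaerobic chamber, leave the stoppers in it overnight, since rubber holds oxygen. Use fine needles, around 25 gauge, and pierce a different spot each time.

Test each cuvette today with anoxic buffer, viologen and just enough dithionite to turn it pale blue, as excess would hide a leak. The colour should hold for 30 minutes. If it fades, check the stopper's fit and flush for longer.

Tomorrow, keep a slight positive gas pressure in the cuvettes and repeat the two affected measurements, since even their initial rates may be low.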